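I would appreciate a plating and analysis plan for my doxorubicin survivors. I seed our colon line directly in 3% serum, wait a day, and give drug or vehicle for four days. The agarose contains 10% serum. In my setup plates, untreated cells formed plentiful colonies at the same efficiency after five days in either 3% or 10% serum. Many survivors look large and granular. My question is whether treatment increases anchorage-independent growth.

Go ahead with drug and vehicle in 3% serum. Low-serum treatment calls for an extra full-serum control when the preculture might suppress untreated colony formation, making survivors look better than they are. Your setup plates cover the same five days and show no such dependence, so the matched pair is enough.

Keep that schedule and harvest both arms identically into 10% serum. Retain the large, granular cells, because they may contribute substantially to colony formation even if they grow poorly on plastic. Count each suspension three times.

In a 96-well plate, set 50 µL of 1% agarose per well, then overlay 5,000 viable cells in 100 µL of 0.35% low-melting agarose. Use 10% serum in both layers and three wells per arm, adjusting the density for both if your setup plates were crowded.

Score both arms together between days 10 and 20. Express colonies as a fraction of viable cells plated and subtract the vehicle value from the treated value. A reproducibly positive difference supports increased anchorage-independent growth under your treatment conditions.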